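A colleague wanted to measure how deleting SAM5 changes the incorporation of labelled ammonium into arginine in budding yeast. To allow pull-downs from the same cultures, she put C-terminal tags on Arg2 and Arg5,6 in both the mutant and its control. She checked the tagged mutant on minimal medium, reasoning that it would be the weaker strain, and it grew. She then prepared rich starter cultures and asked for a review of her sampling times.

Sampling times must wait, because the unchecked control is the strain most at risk. In otherwise wild-type yeast, these individually tolerated tags can jointly cause arginine auxotrophy, and deleting SAM5 can abolish it. Her comparison could therefore make a tag artefact look like increased synthesis in the mutant.

Protein architecture offers no assurance, since the defect arises although Arg5,6 cleavage should leave Arg2's partner, the kinase, untagged. Switching to tagged Arg7 with Arg5,6 can make the mutant fail instead. This knowledge rests on plate assays in one background, so she should check her own strains.

In both genotypes, she needs untagged cells, each single and independent doubles. She should spot washed cells in tenfold steps from OD 0.5 onto rich agar and minimal agar with and without 1 mM arginine, looking for arginine dependence confined to a double. Next she should count liquid doublings without arginine as log2(final OD / starting OD), rediluting to exclude growth on reserves.

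If either double fails, she should label untagged or validated single-tagged strains. Supplementing would suppress the very synthesis she wants to measure.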